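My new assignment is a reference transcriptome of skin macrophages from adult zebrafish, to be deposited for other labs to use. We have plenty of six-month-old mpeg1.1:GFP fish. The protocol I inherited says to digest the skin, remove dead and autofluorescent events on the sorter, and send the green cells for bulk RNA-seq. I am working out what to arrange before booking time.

I should establish macrophage identity with something besides GFP before making libraries. Even in five-day larvae, this reporter collects metaphocytes, dendritic-like cells, NK-like cells and neutrophils, all transcribing *mpeg1.1* themselves. Removing autofluorescence cannot remove them. Adult skin contains metaphocytes too, although I'll have to measure the mixture here.

A modest share would matter. If other cells supply a tenth of the RNA and express a gene fiftyfold higher, I'd report 0.9 + 0.1 × 50, or about six times the macrophage level.

I'll get fish that also carry red *mfap4* and gate using nontransgenic, single-color and fluorescence-minus-one controls. I don't know that this pairing works in adult skin, so I'll compare double-positive, green-only and all green cells by qPCR. I want *cldnh*, *spock3*, *eomesa*, *lyz* and *col1a2* depleted in the double positives. Dendritic-like cells worry me most, since they might be red too.

Before settling the gates, I'll use in situ hybridization to count stragglers and look for discarded macrophages. Failing that, I'll build the reference from single-cell data, adding up each fish's macrophage counts.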